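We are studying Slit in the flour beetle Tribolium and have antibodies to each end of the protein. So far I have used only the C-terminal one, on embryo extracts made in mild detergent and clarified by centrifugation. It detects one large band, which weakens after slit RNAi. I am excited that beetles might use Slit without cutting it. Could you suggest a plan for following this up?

Use your other antibody first. An N-terminal fragment that weakens after RNAi would indicate cleavage. Your present blot cannot settle the question, because the pieces of one protein need not dissolve equally well.

Even in Drosophila, findings are mixed for reasons nobody has identified. Depending on the lab, the C-terminal fragment is readily seen at about 80 kDa without collagenase, or seldom seen until collagenase reveals it at about 40 kDa. Neither pattern is guaranteed in beetles, so examine both positions and the rest of the lane.

If nothing appears, look in the material you have been discarding before proposing degradation or absent cleavage. Extract the insoluble pellet in hot SDS. Gently dissociate fresh embryos and blot the medium. Resuspend the washed cells in 20 µL of PBS, add 2 µL of 10 mg/mL type VII collagenase, and incubate for 20 minutes at room temperature, with a matched tube lacking enzyme. Spin and blot both fractions.

A band that requires digestion suggests matrix retention, provided collagenase does not produce it from soluble full-length Slit.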